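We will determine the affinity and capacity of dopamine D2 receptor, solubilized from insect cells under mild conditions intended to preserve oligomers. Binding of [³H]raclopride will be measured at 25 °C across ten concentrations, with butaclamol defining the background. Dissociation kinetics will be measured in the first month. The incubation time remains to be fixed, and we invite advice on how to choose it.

Review: This preparation may have more than one clock. Besides ligand arriving and leaving, the protein or its assemblies may change state. Equilibrium waits for the slowest such process, which need not show in a dissociation experiment. If that process weakens binding, the signal rises, flattens briefly and then falls.

Here the tempting choices would be five raclopride half-lives, or the first flat stretch of an association curve. Either could land on a transient excess and make the receptor seem more avid or abundant than it is. I don't know that D2 does this. However, N-methylscopolamine binding to digitonin-solubilized M2 receptor from Sf9 cells at 30 °C peaks at about 20 minutes and then descends to a level that holds from 9 to 21 hours. That assay needs about 15 hours, and 3 is too few. A shift to lower affinity is the probable reason, although a role for oligomers is unproven.

The proposal should derive its time from direct observation. Follow specific binding below, near and above Kd, closely through the first hour and then at 3, 6, 9, 15 and 21 hours. If it overshoots, fit a rising and a falling exponential with the final level left free, since forcing that level to zero assumes inactivation. Adopt a time inside the observed plateau at every concentration, extending the series if necessary.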